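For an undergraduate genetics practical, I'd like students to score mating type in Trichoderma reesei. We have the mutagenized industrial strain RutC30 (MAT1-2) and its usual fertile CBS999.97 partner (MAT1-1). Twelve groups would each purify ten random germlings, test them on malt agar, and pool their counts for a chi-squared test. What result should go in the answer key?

Best answer: Your students will be scoring survivors, whereas Mendel's ratio describes what meiosis produces. The two can part company when a parent's chromosomes are damaged, because offspring that die take their alleles out of the tally.

RutC30 is such a parent, and its mating type happens to be the one that comes up short, probably through spore death, though that hasn't been shown. A key saying 60 of each would have students blaming their technique for a real effect.

Write that viable progeny of this pair don't segregate 1:1, even when picked at random. Expect about 27% MAT1-2, or roughly 32 of 120, with the pooled test almost certainly rejecting equality. If students find reports of a MAT1-2 bias in high producers, explain that it is an enrichment above this low overall share. Size any follow-up from the whole-population figure too: to keep a dozen MAT1-2 strains with 95% assurance, type 65 isolates.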